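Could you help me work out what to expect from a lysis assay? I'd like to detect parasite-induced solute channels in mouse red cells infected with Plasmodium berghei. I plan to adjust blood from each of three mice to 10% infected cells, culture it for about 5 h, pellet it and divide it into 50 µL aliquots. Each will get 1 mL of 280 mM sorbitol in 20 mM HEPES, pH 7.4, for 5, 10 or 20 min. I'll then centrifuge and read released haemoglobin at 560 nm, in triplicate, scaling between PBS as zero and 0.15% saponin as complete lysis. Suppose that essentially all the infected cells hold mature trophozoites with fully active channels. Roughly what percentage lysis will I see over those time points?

The simple calculation assumes that sorbitol enters only infected cells. Those would swell and burst within minutes, giving a plateau near 10%, or somewhat less because trophozoites have digested part of their host cell's haemoglobin. That reasoning works for human red cells, which largely exclude sorbitol.

An uninfected mouse cell is in a different position. After culture and pelleting, it finds itself in a solution whose osmotic support comes almost entirely from sorbitol. Mouse red cells are more permeable to polyols than human cells and carry native routes such as aquaporin 9, although the rate for a molecule as large as sorbitol is uncertain. Any sorbitol that enters draws water with it, while haemoglobin stays trapped. The medium is also slightly hypotonic for mouse cells, so swelling starts early, and it continues during handling and centrifugation. The saline used for the zero provides no correction, because cells in PBS experience none of this.

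Only a modest leak is needed to spoil the measurement. Uninfected cells outnumber infected ones nine to one, so lysis of about 11% of them would match the entire expected parasite signal. Lysis of half would give a total near 55%, with most of the haemoglobin coming from cells without parasite channels.

The likeliest result is therefore lysis well above 10%, roughly tens of percent and rising from 5 to 20 minutes, potentially involving most cells by the end. Exact values depend on temperature and mouse strain and require a pilot, but the total should not be read as channel activity. Uninfected mouse blood should be cultured identically and put through the same time course first. If it lyses appreciably, a more selective solute is needed, with guanidinium chloride as one candidate, validated by low lysis of uninfected cells and suppression of infected-cell lysis by a channel blocker such as furosemide.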